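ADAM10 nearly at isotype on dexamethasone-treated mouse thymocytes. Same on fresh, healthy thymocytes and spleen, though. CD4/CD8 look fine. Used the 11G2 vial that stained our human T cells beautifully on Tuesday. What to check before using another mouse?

Species reactivity is almost certainly the problem: 11G2 is an anti-human ADAM10 clone, which explains why healthy mouse cells are negative too.

1. Get an antibody validated for mouse ADAM10 by flow, such as rat clone 139712, with a matching isotype and, if needed, an anti-rat secondary.
2. Titrate it on spare or frozen splenocytes, or a mouse line such as EL4, with Fc block and a viability dye. Use PE or APC for sensitivity, and get a clear positive before using another mouse.
3. Add annexin V for the dexamethasone repeat and compare within CD4/CD8 subsets. Dexamethasone preferentially kills double positives, and dying cells can lose ADAM10, so either could mimic downregulation.

Your CD4/CD8 data are still usable, but this run tells you nothing about ADAM10.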